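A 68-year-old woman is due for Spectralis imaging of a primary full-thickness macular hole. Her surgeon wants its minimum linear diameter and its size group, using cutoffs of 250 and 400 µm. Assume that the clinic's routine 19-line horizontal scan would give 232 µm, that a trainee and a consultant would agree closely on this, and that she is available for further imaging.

Size her hole on a centered radial scan.

Question 1: Why not accept 232 µm as small?

Answer: This raster averages about 50 µm below radial scans, changing the group for about one hole in five.

Question 2: Doesn't the readers' agreement settle it?

Answer: No. The shortfall affects experts and trainees alike.

Question 3: What exactly should be done?

Answer: Manually center 24 radial sections and choose the one where the hole is widest. Measure its narrowest gap parallel to the pigment epithelium, avoiding any operculum. Record that value as radial, and assign her group from it.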